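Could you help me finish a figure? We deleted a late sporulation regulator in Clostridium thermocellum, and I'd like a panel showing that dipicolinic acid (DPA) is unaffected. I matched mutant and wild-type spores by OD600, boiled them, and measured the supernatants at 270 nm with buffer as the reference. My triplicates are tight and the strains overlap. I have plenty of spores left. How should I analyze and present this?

Most people would plot the boiled values and declare the strains alike. However, spores lacking DPA can shed enough other UV-absorbing material to match wild type, and tight triplicates would not reveal it. This is known in Clostridium difficile, but you will have to test your own organism.

First, give each of about three independent preparations per strain its own unboiled control. Count out two 1 ml samples of around 2 × 10^7 spores, since OD600 may mislead. Boil one for an hour, leaving the other at 37°C. Centrifuge, then plot both A270 values and their difference. Be suspicious if the mutant is already high and gains little.

Next, verify with terbium. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Fifteen minutes later, read emission at 545 nm, exciting at 270 nm, alongside standards in that buffer. The concentration gained on boiling, times extract volume, divided by spore count, gives DPA per spore.

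If a DPA spike is recovered, make that your main panel and let it determine whether you write "unaffected."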